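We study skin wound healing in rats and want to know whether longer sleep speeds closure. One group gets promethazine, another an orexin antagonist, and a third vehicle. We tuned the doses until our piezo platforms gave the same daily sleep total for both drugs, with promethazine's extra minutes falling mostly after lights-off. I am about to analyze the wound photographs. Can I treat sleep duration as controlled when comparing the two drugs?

Those extra minutes after lights-off stand out, because they come from a sedating antihistamine during the rats' active phase. A drowsy rat can be awake, motionless and breathing evenly, and the platform may call that sleep. Your orexin antagonist group could therefore be sleeping longer despite identical totals.

Before calling duration controlled, run EEG/EMG together with piezo in some rats on each drug and vehicle, keeping your doses and schedule. If you reuse animals, balance the order and include washouts. Tabulate wake, NREM and REM hourly, then separately for day and night.

Subtract EEG sleep from piezo sleep to get each treatment's bias in each phase. The real gain is the piezo gain minus (drug bias − vehicle bias). Measure this yourself, since the evidence from mice is sparse and offers no correction for promethazine in rats.

Most importantly, check that the confidence intervals for the between-drug differences in EEG total and NREM sleep exclude any sizable share of the gain. Failing that, adjust doses by EEG, and keep longer sleep among the possible explanations for faster healing.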